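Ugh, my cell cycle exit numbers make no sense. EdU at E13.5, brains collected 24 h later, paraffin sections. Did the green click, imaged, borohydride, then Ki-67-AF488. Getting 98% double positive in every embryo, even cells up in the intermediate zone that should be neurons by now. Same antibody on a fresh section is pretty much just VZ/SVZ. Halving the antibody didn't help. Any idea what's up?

You're almost certainly seeing leftover EdU signal in the Ki-67 image. AF488 on antibodies bleaches well, but EdU clicked with a similar green dye can stay bright through borohydride in paraffin sections, making every EdU cell look double positive. That explains the intermediate zone cells, the normal fresh section and why halving the antibody did nothing.

For a quick check, look at your existing images. The suspect intermediate zone nuclei should all be EdU positive, with the same speckles in both rounds. To confirm, click and bleach a spare section, leave it in buffer for the usual antibody incubation, then image at your Ki-67 settings. Those settings matter, because EdU is so bright that even a small remnant can rival real Ki-67.

Next time, put them in different channels and skip the bleach. Do citrate retrieval at pH 6 for about 20 minutes, click with a far-red azide for 30 minutes, wash well, then use Ki-67-AF488 at the original dilution and image both together. If you'd rather use up the green kit, detect Ki-67 in far-red. If both must be green, image Ki-67 first, bleach, confirm it has gone and click last, since the click still works after borohydride. A fresh bottle or a second bleach is unlikely to clear the EdU, so treat green as occupied once you've clicked in it.

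You can probably rescue these slides, too. Soak off the coverslips and add a far-red secondary against the Ki-67 antibody's host at about 1:500 for an hour, since it should still recognize the conjugated primary. Try one first and check that staining is back to mostly VZ/SVZ.

Discard the current counts rather than trying to subtract the carryover. Then recalculate exit as EdU-positive, Ki-67-negative cells divided by all EdU-positive cells, counting matched columns across the full cortical wall so you include the ones that have migrated out.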